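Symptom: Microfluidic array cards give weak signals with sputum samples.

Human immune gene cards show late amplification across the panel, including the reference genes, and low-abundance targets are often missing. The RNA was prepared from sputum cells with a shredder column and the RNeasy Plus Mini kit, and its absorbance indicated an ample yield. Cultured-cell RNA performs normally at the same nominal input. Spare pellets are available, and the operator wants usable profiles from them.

Most operators would load more sample or add a DNase digestion. Extra sample carries extra contaminant, while one short digestion may leave DNA and repeated digestions degrade RNA.

Suspect bacterial DNA, which inflates the apparent yield. It can persist despite the gDNA eliminator, probably because lysis buffer and shredding leave bacteria unbroken. To check, test your polymerase without template, then run universal bacterial PCR on the extract without reverse transcription. The card's human controls cannot reveal this contamination.

If a band appears, extract a spare pellet as follows.

1. Combine about one million cells with 350–600 µL of Buffer RLT Plus, allowing for bead retention.
2. Break the bacteria by vortexing for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. This is the actual fix.
3. Centrifuge for 1 minute at 12,000 × g.
4. Send the supernatant through the eliminator, then purify the flow-through without DNase.

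The remedy is not widely tested, so process a matched portion without beads and confirm that the band disappears with them. Measure the concentration again before loading cards.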